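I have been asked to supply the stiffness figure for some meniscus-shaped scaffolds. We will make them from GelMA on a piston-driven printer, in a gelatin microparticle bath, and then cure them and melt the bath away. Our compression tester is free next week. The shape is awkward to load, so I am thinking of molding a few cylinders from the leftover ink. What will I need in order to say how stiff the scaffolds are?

The cylinders would be convenient, but they skip the printing, and that could change my answer by an order of magnitude. Pneumatically printed slabs of 10% highly functionalized porcine GelMA, made in this type of bath, have a storage modulus more than ten times below that of castings. They also swell about twice as much, and solid infill does not prevent it.

I have a different printer, shape and test, so I need to check the size of the gap here. For now I will warn the team to allow for scaffolds roughly 15 times softer than castings.

I can solve the loading problem by printing flat test pieces with the scaffold's own settings. After removing the bath, I will compress them at 37 °C beside castings from the same ink, with matching thickness, light exposure and rinsing. Prints vary more, so I want about three independent batches. I will also cure a few for longer, in case that recovers much of the stiffness.

The figure I hand over will be the modulus measured on the printed pieces.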